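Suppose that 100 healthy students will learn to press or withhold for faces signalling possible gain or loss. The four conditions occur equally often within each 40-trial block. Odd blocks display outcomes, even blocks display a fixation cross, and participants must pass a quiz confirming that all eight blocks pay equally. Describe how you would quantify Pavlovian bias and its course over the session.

Model answer: Students might be expected to treat some blocks as unpaid, but the quiz establishes that they know otherwise.

More relevant is that consequences are only sometimes visible. When they are concealed and cues remain meaningful, people may sense less control and rely on cue-driven habits, or may become reluctant to act.

Here the concealed blocks also come later on average, so their effect could be mistaken for a trend with practice. In this task they reduce pressing mostly for loss cues, raising measured bias by perhaps 40% despite slightly better overall accuracy.

I would therefore predict more bias in even blocks and keep the block types distinct. Using accuracy per student, condition and block, I would fit a mixed model of action × valence × block type × centered block number, retaining the random slope for action × valence × block type if estimable. I would inspect all four conditions before interpreting that interaction, which cannot distinguish lost control from caution.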